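Dear student,

How do you know that the thing you are measuring is single? A cloned circle of DNA can hold two unrelated fragments, separated by identical copies of carrier DNA. Assembly software collapses the copies, and genes from different organisms may then be reported as neighbours on one fragment.

At overexcitable fly synapses, a spontaneous electrical blip is taken for one vesicle's worth of transmitter. It probably represents several released together, so the vesicle is assigned too large an effect. Each analyst has attributed a group's contents to one member.

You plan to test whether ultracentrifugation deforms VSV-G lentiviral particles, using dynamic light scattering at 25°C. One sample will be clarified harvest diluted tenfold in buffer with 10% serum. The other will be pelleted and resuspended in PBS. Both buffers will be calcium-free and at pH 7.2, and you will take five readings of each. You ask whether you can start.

Your comparison needs an object to mean the same thing in both tubes. If units associate more in one, they will seem to have grown. Your scattering particle is the blip, your virion the vesicle, and you could blame the rotor for swelling or fusing virions that are merely touching.

Please revise it first. This vector self-aggregates when serum is scarce relative to virus, so the PBS sample may peak near 400-500 nm. Unlike the cloned fragments, the virions can be parted by adding protein. Bring both samples to the same low vector concentration in 10% serum, match pH, calcium and standing time, and include mock harvests. The large peak should recede. Confirm that the signal then survives 0.2 µm filtration, but use cryo-electron microscopy to judge deformation, since serum's own aggregates overlap the dispersed vector's peak and could hide a change in size.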